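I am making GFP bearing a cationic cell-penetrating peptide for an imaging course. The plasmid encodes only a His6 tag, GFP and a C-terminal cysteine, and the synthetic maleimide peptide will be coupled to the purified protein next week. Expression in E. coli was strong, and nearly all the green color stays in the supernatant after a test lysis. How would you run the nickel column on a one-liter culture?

Use an ordinary same-day purification. Poor nickel capture is a concern when a cationic or amphipathic peptide is part of the protein in the lysate, where it may mask the tag. Those fusions can benefit from an overnight incubation with sarkosyl. Your peptide is attached after the column, so the resin will meet plain His-tagged GFP, and there is no reason to add detergent or a night at room temperature.

Lyse on ice in 40 mM Tris pH 8.0, 500 mM NaCl and 10 mM imidazole, with EDTA-free protease inhibitors and 0.5 mM TCEP to keep the cysteine reduced. Add nuclease if the lysate is viscous. Centrifuge cold, filter and load promptly. Wash with 20–30 mM imidazole until the absorbance settles, then elute with a gradient to 500 mM.

Run the load, flow-through, wash and fractions on a gel, and pool the clean green fractions. Just before coupling, desalt into buffer near pH 7 without reducing agent, and measure the protein concentration to set the amount of peptide.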